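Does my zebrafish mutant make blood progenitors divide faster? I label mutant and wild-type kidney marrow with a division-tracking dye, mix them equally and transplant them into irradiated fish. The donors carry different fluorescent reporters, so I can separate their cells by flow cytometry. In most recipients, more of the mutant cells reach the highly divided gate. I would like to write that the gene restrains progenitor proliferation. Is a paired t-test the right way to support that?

A paired test tells you whether the two populations differ, but it cannot tell you which one changed. They share niches and growth factors. If the mutant takes more than its share, the wild-type cells may slow down, giving you the same plot with hardly any extra mutant division. You need fish in which both donors are wild type.

1. Prepare one pool of wild-type reference marrow. Mix part with mutant marrow and part with marrow from wild-type siblings of the mutants. Match the reporter arrangement, ratio, dose and irradiation, and transplant in parallel. Use about equally many fish per group, since the important comparisons are between animals and will be noisier than paired ones.

2. Score the highly divided fraction within each donor population. Shares of the graft will not work, because one must fall when the other rises.

3. Plot the mutant cells (M), their reference partners (Rm), the sibling cells (W) and their reference partners (Rw).

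4. From the means, estimate M − W for the mutant's change, Rm − Rw for its neighbors' change, and (M − Rm) − (W − Rw) for the corrected gap. Obtain confidence intervals with fish as replicates and transplant experiments as blocks.

The first two contrasts answer your question. The corrected gap is simply the first minus the second, so it can be large even when only the neighbors moved. It is enough only for a claim about relative fitness.

Check that W resembles Rw and that any reference shift repeats. Call the reference stable only if its interval rules out a meaningful part of the gap. You can also test whether a larger mutant fraction increases the shift, and whether the phenotype survives in unmixed grafts.

The evidence I know for such shifts concerns one receptor in mouse B cells, so their size and direction in fish need measuring. For now, write that mutant cells divided more than competing wild-type cells.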